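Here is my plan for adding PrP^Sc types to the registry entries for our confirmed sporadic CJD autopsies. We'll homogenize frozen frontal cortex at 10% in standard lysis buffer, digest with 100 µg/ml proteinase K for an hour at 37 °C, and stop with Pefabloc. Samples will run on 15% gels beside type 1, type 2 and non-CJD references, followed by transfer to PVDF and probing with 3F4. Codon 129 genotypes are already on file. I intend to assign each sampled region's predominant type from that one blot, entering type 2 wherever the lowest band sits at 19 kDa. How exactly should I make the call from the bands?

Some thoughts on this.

After digestion, the resistant core separates into diglycosylated, monoglycosylated and unglycosylated bands, with the last near 21 kDa for type 1 and 19 kDa for type 2. Could something else run lower and mislead me? The small C-terminal fragments of about 12 to 13 kDa lack the 3F4 epitope, so they should be invisible. The non-CJD lane checks for surviving normal PrP, and the two typed references handle gel mobility.

But a homogenate pools every deposit in the sample, and both types can coexist in one piece of cortex. A mostly type 1 sample with a little type 2 still has its lowest band at 19 kDa. Read literally, the rule awards every visible mixture to type 2, although the registry asks which predominates. A faint, further truncated fragment beneath a strong type 1 band could be miscalled in the same way.

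The error can also run upward. Acidic postmortem tissue can shift weakly buffered lysate and reduce proteinase K activity, leaving incompletely trimmed type 2 near 20 to 21 kDa. And MV2 cases can have a real doublet near 19 and 20 kDa, which the genotype will help me recognize.

I would therefore keep the protocol but call the strongest unglycosylated band, on an unsaturated exposure, by its alignment with the references. A dominant 21 kDa band means type 1, and a dominant 19 kDa band means type 2. Where both appear, I would enter the stronger as predominant and note the other, or enter mixed if they are comparable. A 19 and 20 kDa doublet in an MV case fits type 2. I expect one blot to settle most regions reliably, and would repeat only ambiguous lanes, with stronger digestion in well-buffered lysate.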